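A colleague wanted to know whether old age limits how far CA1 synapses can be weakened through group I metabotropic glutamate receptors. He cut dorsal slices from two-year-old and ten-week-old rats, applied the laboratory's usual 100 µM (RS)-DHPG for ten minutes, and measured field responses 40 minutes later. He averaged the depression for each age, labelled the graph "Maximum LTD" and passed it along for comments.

The label claims more than these recordings can show. Although 100 µM nearly saturates receptor assays, the EC50 for LTD in young adult dorsal CA1 is around 120 µM. His controls probably reached only about half their limit, and any age difference could reflect altered sensitivity.

He should extend the experiment to 1 mM and check the plateau at 3 mM, with vehicle, 10, 30, 100 and 300 µM completing the series. Each slice should receive one concentration and come from a matched dorsal position.

For each slice, he should regress EPSP slope on fibre volley amplitude and take the percentage fall in gradient as LTD. He can then fit LTD = maximum × C^h / (EC50^h + C^h), leaving h free across concentrations C, and test age effects on maximum and EC50 separately with extra sum-of-squares F tests.

This range has limited support even in young adults. Each age therefore needs agreement between its two highest concentrations and a tightly estimated plateau, along with stable volleys and blockade by combined mGlu1 and mGlu5 antagonists.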